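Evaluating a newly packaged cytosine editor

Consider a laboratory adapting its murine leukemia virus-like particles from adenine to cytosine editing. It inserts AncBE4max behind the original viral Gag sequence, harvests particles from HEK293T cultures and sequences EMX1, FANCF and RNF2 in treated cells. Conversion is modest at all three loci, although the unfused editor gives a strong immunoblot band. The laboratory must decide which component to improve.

Editing by particles depends on how much editor they carry. Since Gag and editor form one polypeptide, native Gag codons can restrict that amount, despite good expression of unfused editor or success with another cargo. Test packaging before altering the deaminase or repair. Recode only the fusion's Gag for human cells, preserving its amino acids and the helper. Prepare both versions together, compare editor-to-p30 ratios by ELISA, and measure each locus at matched doses. Cargo may roughly double, and if editing also rises, supply was limiting. Benefits for other editors remain untested.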